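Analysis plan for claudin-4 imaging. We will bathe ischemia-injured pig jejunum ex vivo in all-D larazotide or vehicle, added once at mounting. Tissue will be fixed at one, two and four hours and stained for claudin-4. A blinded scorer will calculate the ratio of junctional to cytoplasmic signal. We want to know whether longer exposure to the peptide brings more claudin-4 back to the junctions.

Each image reflects whatever exposure preceded fixation, and that exposure can fade. On this tissue, all-D larazotide sheds terminal glycines and survives only about twice as long as L-larazotide, leaving a different main fragment. Because laboratories' findings vary, we will assay our bath by LC-MS at 0, 30, 60, 120 and 240 minutes for parent and products shortened at either or both ends. If the parent persists, the design stands. If it breaks down, we will set fixation times around its measured half-life and compare several doses instead of just raising one.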